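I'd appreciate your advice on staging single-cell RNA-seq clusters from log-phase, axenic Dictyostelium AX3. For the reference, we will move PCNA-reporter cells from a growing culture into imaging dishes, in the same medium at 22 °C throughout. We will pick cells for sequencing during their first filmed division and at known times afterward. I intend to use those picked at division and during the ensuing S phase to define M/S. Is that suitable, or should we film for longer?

Your first filmed division is suitable. The reason to distrust a first division arises when the reference culture has been synchronized by cold shock. With that kind of reference, cytokinesis markers from unsynchronized AX3 are enriched for genes peaking 5–7 h after release, before the second division, and growth markers match about 3 h, near the first.

Your cells stay at 22 °C and are never arrested. Their first filmed division is simply the first one the camera sees in an ongoing series of cycles. There is no release from which to count 5–7 h.

Stage each picked cell by its PCNA pattern and time since division. Compare the M/S cells with the G2 cells picked later to obtain genes for each stage, and test each cluster's markers for enrichment in those sets with a hypergeometric test. As a routine check, look for mitosis or replication annotations in the cluster that matches M/S.

You do not need to wait for another division. Build the M/S reference from the first one, as you planned.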